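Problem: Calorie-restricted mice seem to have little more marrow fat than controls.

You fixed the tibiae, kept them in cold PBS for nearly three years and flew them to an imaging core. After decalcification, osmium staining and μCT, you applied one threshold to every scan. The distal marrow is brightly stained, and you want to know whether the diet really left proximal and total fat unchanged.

Possible cause: The proximal cortex may have ruptured and released marrow. This can hide a strong effect while sparing distal fat, so bright distal staining validates nothing upstream. Long storage and flight are suspected, though neither is proven responsible.

Remedy: Before contouring, view all cross-sections blind to diet, with the faint cortex visible. Mark bones as ruptured where a split wall accompanies missing or escaping marrow. Compare them with intact bones of the same sex and diet, region by region. Report proximal and total fat from intact bones, or as lower bounds if a group has none.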